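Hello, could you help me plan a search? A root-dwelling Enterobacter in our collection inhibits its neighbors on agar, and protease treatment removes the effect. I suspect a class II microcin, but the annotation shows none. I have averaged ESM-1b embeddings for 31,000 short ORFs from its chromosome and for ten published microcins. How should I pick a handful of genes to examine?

Most people would sort by cosine similarity, but across a whole chromosome that can leave the real microcin off all ten shortlists. Plan on this instead.

1. Keep the averaged vectors exactly as they are, without normalizing.
2. Sum the absolute coordinate differences between each query and each ORF. This is Manhattan distance, and smallest is best.
3. Test it, since not every lab sees the benefit. Mixed into all 31,000 ORFs, known microcins should place other known members in their top five.
4. Once that works, examine ORFs that repeatedly come first or second.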